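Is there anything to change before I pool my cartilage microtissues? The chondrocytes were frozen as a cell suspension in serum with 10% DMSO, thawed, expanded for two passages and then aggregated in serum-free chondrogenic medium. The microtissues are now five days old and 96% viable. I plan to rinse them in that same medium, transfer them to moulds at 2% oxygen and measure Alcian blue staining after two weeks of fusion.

Your cells were frozen as a suspension and passaged twice before they became microtissues, so the surfaces you are about to join have never been through a thaw. Go ahead as planned.

Extra care is needed when intact microtissues are thawed straight into serum-free medium. Losing DMSO and protein together can then kill their outer cells, presumably through oncotic shock, and leave seams poor in glycosaminoglycan even when overall viability is high. That is when you would remove DMSO in 90% serum and step down through 50% and 10%.

In your case, cells killed by thawing were left behind during medium changes and passaging. The microtissues formed in the medium they will fuse in, so there is no DMSO to remove and no fall in protein to soften. Serum washes would only add handling.

Rinse gently in warm chondrogenic medium and load the moulds so that the microtissues touch. Five days of age and 2% oxygen both favour good fusion. On day fourteen, section the constructs, inspect the interfaces and measure the Alcian blue-positive area fraction.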